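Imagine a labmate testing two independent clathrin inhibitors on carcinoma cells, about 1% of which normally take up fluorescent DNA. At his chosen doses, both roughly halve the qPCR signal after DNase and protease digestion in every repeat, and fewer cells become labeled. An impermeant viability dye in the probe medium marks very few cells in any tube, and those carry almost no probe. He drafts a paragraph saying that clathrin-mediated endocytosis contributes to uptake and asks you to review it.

His interpretation is sound. When few cells take up DNA, trouble arises if an inhibitor adds enough signal to obscure the loss of normal uptake. At his doses, dye-positive cells carry almost no probe, labeling declines, and two independent drugs consistently lower the stripped signal. The standard reading therefore applies without further experiments.

He should normalize probe to the genomic reference, express each treatment relative to its matched vehicle, and show the repeats. Approve his conclusion that clathrin-mediated endocytosis contributes to DNA uptake in these cells.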